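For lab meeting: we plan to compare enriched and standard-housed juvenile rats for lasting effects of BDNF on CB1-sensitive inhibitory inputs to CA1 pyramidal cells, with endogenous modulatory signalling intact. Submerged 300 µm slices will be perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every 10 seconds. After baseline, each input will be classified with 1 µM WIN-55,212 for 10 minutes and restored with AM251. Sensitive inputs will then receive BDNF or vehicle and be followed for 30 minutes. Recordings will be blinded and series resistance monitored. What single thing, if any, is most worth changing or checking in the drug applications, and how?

The fast perfusion should keep submerged slices well oxygenated at 32 °C and deliver drugs promptly. BDNF can stick to tubing, but that is a routine handling matter. Stimulation at 0.1 Hz is unlikely to induce plasticity, and blinding, vehicle controls and series resistance monitoring cover the main sources of bias and drift.

The harder issue is whether an input that has been classified and restored is back in its original state. WIN-55,212 is lipophilic and washes out of slices poorly, which is presumably why you reverse it with AM251. However, that recovery reflects receptor blockade. AM251 is also very lipophilic and is likely to remain through the following 30 minutes, even at 11 ml/min. The IPSC could therefore look normal while its CB1 receptors are unavailable. As an inverse agonist, AM251 can also remove tonic CB1 suppression, which might itself differ with housing.

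This matters because BDNF acting on postsynaptic TrkB can mobilise endocannabinoids, which reduce GABA release through presynaptic CB1 receptors. If that pathway contributes here, you could see no BDNF effect in either group, or only its CB1-independent component, and miss a real housing difference. Vehicle controls would carry the same blockade and would not expose the problem.

Simply moving WIN to the end is imperfect, since BDNF-induced depression could occlude its effect and make the most responsive inputs look insensitive. Depolarisation-induced suppression of inhibition (DSI) offers a classification beforehand that reverses within a minute or so, although minimal stimulation will need a few repeats to distinguish suppression from ordinary failures.

As written, the experiment runs a serious risk of blocking the signalling you intend to preserve, so keep WIN and AM251 out of the slice until the BDNF observation is over. Classify inputs with a few brief, well-spaced DSI trials, confirm return to a stable baseline, and then apply BDNF or vehicle, using a fresh slice for each recording.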